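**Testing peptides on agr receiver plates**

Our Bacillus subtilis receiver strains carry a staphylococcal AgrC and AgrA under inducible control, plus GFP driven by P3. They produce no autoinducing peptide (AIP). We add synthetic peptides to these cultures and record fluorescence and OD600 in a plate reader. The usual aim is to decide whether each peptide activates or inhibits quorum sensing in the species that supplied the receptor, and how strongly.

1. Measure uninduced cells, induced cells with vehicle, and induced cells with saturating cognate AIP. AgrA is partly active without peptide and can leave only a twofold window. If so, titrate the inducer and recheck growth and inhibitor responses.
2. Run several known inhibitors alone, because some activate in B. subtilis. On S. aureus AgrC-I, expect the native inhibitor AIP-III to give roughly 70% of the cognate response.
3. Express each candidate's blank-corrected fluorescence per OD600 as (candidate − vehicle)/(cognate − vehicle). Retain negative scores, which suggest inverse agonism. Treat positive scores as provisional, since native activators and inhibitors can both produce them.
4. Challenge cognate AIP with every candidate, including the bright ones. Start by piloting 1 µM candidate against 200 nM AIP. A peptide that activates alone but suppresses in competition is a partial agonist here and may inhibit natively.
5. Rank peptides by full titrations, because one high dose can make unequal agonists look alike.
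6. Verify important results in a reporter of the original species. Putting the whole agr operon into B. subtilis does not remove the host difference.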